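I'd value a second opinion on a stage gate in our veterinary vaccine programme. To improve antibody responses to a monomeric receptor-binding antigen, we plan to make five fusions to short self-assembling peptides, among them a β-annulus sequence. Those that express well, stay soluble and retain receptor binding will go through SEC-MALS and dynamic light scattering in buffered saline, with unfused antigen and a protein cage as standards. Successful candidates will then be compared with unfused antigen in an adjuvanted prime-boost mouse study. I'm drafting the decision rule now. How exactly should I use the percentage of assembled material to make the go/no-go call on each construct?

The goal is a better antibody response, while the gate records assembly in saline. Using one to predict the other assumes that the material in the instrument resembles what B cells encounter after formulation and injection.

Misfolding and gross precipitation are largely covered by the binding and solubility screens, and the protein cage shows that the instruments can detect particles. However, a stable cage cannot show whether a weak, reversible assembly survives measurement. Short peptides, including β-annulus sequences, assemble in a concentration-dependent way, and a bulky antigen can weaken their association. SEC dilutes the sample and can retain large species. Batch light scattering avoids the column, but is so weighted towards large particles that it gives no dependable mass percentage.

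The adjuvant then changes the conditions again. Adsorption to a mineral surface or retention in a depot could concentrate a fusion and favour clustering that never appears in saline, while other formulations could disrupt existing particles. A small multivalent fraction might also contribute disproportionately to B cell activation, or the peptide might supply T cell help. A construct that looks almost entirely monomeric could therefore outperform unfused antigen, and discarding it would leave that mistake undetected.

This outcome is uncertain for any given peptide, but plausible enough that no cutoff is defensible. With only five constructs, a cutoff would also save few mouse groups.

The percentage assembled should therefore be recorded as characterisation and carry no go/no-go threshold. Advance every fusion that expresses, stays soluble and binds receptor, including an apparently monomeric β-annulus fusion. Make the decision on antibody responses, preferably neutralising titres, against unfused antigen at an equal molar dose in the same adjuvant.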